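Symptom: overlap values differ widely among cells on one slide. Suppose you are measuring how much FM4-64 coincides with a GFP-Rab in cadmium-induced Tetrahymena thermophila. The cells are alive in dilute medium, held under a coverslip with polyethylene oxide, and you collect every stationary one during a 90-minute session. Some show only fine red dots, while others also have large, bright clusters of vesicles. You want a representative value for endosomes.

Possible explanation: Cells in this preparation can develop apparent multivesicular phagosomes that accumulate dye. Whether stress or ordinary feeding produces them is unsettled. Limited observations indicate that they increase with time under the coverslip and are particularly evident in this polymer. They can shift overlap in either direction, depending on whether they carry the Rab, so averaging more cells will not remove the distortion.

Check: Inspect the dye channel and write down slide age for every image. Split a labeled culture, mounting half and leaving half swimming. Near 10, 30, 60 and 90 minutes, score 30–50 cells apiece on the original slide and a new one. If the clusters are equally frequent, look at unlabeled, uninduced and polymer-free cells before declaring an artifact.

Action: If only the original slide accumulates them, first try imaging early and remounting sooner. Otherwise, selecting cells with few or none is workable, although better accuracy is not established. Keep cells with normal food vacuoles or posterior endosome clumps. Define the rule beforehand, select with GFP hidden, log rejections, and calculate overlap both ways.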